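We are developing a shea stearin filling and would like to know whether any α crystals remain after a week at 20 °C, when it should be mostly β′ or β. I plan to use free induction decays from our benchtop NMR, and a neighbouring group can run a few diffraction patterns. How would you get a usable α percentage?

Crystal forms are distinguished by decay shape, so their fractions depend on the shapes assumed. In β/β′-rich cocoa butter, the usual Gaussian, fixed sinc and liquid fit falsely calls about a fifth of the signal α. Check for this in shea.

Fit diffraction-verified α-free controls spanning your temperatures and solids contents, plus an α-rich one. Keep that fit if they read near zero and mainly α, respectively. Otherwise, add CPMG echoes and try non-negative, restricted distributions of Gaussians, damped sincs and exponentials, a remedy unproven in shea. Adopt it, semi-quantitatively, if those controls pass.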